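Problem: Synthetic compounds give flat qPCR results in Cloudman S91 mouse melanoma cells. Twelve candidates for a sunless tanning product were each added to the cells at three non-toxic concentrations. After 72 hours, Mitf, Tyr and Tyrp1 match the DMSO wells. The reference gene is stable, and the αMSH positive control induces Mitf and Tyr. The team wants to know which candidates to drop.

Retest each compound together with a dose of αMSH too low to act alone. In skin, keratinocytes supply this hormone. Your culture has none of those cells, so a compound that amplifies their signal can look inactive. The positive control cannot reveal this, because it brings its own signal.

1. Titrate αMSH from 0.02 to 20 nM. Keep the highest dose that leaves transcripts, tyrosinase activity and melanin at baseline.
2. Run vehicle, this priming dose, the positive control, and each compound with and without priming. Match the DMSO and add both agents together.
3. At 72 hours, calculate 2^(−ΔΔCt) for primed compound against priming alone. Test the compound-by-αMSH interaction by two-way ANOVA on ΔCt.
4. Confirm dose-dependent hits with tyrosinase and melanin assays, still under priming.

Until then, record "no induction alone, potentiation untested". The evidence is thin and comes from B16F10 cells, where 0.2 nM is the starting guess, so let your own titration and paired wells show what applies to S91.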